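Dear student,

A faint band stays on the blot when cells given TGF-β are treated with LDN-193189, at a dose that blocks the same SMAD1/5 signal from BMP. Possibly the inhibited receptor still hands its substrate to a neighbour. Anyone assuming a complete block could underrate that branch.

Speech researchers meet something similar. Software set to remove the natural variation from vowels heard through headphones can leave much of it, probably through tracking errors. Speakers who keep correcting themselves then seem not to need hearing. The mechanisms differ, but in both cases "off" describes the intention better than the result.

Now to your proposal.

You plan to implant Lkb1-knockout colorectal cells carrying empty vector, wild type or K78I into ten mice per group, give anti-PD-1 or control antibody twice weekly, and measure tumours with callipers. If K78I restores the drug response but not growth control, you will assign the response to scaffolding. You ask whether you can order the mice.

Your inference also needs an intervention to be total, and whatever escapes one can sustain a sensitive process. K78I is your inhibitor or software setting, and the drug response is the behaviour that persists. You would declare catalysis unnecessary while it continued.

K78I reportedly keeps about a tenth of normal activity. Expect your split result, along with nearly wild-type transcription. Growth control probably just needs more activity, so its failure doesn't certify a dead enzyme.

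Before ordering, add D194A at matched protein levels and check phospho-SIK on a blot that detects under 10% of normal. D194A resembles the knockout transcriptionally, but its drug response needs testing. Argue for scaffolding only if it, too, restores sensitivity.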